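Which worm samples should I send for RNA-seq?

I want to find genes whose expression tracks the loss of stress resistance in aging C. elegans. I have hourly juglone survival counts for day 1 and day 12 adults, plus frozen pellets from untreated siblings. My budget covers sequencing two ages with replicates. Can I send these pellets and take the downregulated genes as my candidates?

Best answer: Keep them frozen until you know that those ages bracket a loss. Acute juglone resistance can be lowest on day 1, highest around day 3 and intermediate on day 12. Your gene list could therefore describe an interval over which resistance increased.

Let a survival series choose the samples. Raise staggered cohorts aged 1, 3, 5, 8 and 12 days, and challenge them together on fresh 240 µM juglone plates. Use at least three biological replicates of twenty worms at each age. Then sequence the peak age against an older age with clearly poorer survival. Don't simply adopt day 3, since the reversal rests on one lab's FUdR-treated worms and early trends vary between labs.

Run paraquat and heat too, because the best pair depends on the stress. In liquid assays, resistance can build until roughly day 6 at 42°C and day 10 in severe peroxide. The peroxide rise persists when feeding is impaired, which points to real defenses. Higher juglone uptake on day 1 remains an untested possibility. If only juglone reverses the ranking, rerun it and treat that reversal as specific to the assay.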